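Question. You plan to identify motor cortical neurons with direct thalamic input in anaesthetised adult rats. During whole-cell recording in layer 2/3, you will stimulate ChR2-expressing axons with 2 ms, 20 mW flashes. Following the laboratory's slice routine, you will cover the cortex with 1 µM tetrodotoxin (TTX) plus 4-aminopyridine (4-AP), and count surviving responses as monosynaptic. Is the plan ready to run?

Model answer. A recipe is being moved between preparations. Its doses assume the old access to the tissue, and its corrective steps assume the old problems. Here, a bath dose of TTX might leave deep neurons firing, so indirect inputs would count as direct. The convulsant 4-AP is included to restore release that may never be lost.

In living mouse cortex under about 20 mW, 1 mM topical TTX alone removes indirect responses and spares direct ones. Why slices differ is unknown, so in rats this is an expectation to check.

Revise the plan. Record baseline latencies, apply 1 mM TTX alone, confirm that current injection evokes no spikes, and repeat the flashes. A known direct pathway should still respond. If it does, calibrate a latency cutoff on about 15 cells (roughly 5 ms in mice). If it fails, check light and expression before considering 4-AP.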